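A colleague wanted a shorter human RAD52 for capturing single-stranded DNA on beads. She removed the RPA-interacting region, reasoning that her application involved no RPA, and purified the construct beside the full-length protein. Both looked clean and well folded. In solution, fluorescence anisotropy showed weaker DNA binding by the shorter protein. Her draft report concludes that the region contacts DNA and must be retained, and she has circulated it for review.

The titrations do not yet support that conclusion, because they may compare different mixtures of assemblies. Removing this region can shift RAD52 from open toward closed rings, which can have around a tenth of the ssDNA affinity and do not respond to RPA stimulation. Her quality checks would miss the shift, since both forms look alike by SDS-PAGE, intact mass and circular dichroism.

I recommend loading each protein onto a high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant and eluting from 0.2 to 0.6 M NaCl. The earlier peak should contain open rings, which she should verify with electron microscopy class averages. Mixtures are not found in every lab, and she may see closed rings alone.

Where there are two forms, a salt hold of five column volumes at the first peak will help separate them. She should gel-filter each pool and repeat the anisotropy with matching forms, preferably open, counting ten subunits per open ring and eleven per closed ring.

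Restored affinity would implicate the region in ring opening. A remaining deficit would justify testing directly for DNA contact.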